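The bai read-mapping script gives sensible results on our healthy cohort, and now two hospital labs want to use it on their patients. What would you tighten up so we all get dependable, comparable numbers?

I'd first tighten which genes decide the call, because a healthy cohort, where most people are carriers, barely tests for false positives. In disturbed stool, baiA, baiB, baiCD, baiF and baiH can all appear without the pathway, probably from related enzymes. Base the call on baiE, with baiG or baiI as support, though some producers lack those. Use diverse references, including uncultured Oscillospiraceae, rather than looser thresholds, and add non-bai homologs as decoys.

This rule is provisional, so test it on simulated E. coli-rich samples with and without a known producer, then on 20 to 30 patient samples with LC-MS results, including some lacking secondary bile acids.

Remove human reads, and set a detection limit by subsampling reads and diluting a producer into negative stool. Report each gene separately, normalized to gene length and single-copy markers, alongside raw counts and usable depth. Keep "not detected" separate from "insufficient reads", since baiE is short and easily missed.

Ship the script in a container with a frozen database, fixed thresholds and a small test dataset with expected output. Agree on one storage method, bead-beating extraction, library kit and read length too, since extraction often drives differences between labs. Every batch should carry a blank and a shared stool control.

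Before launch, have all three labs analyze the same sequence files, which should give identical results, and then process about ten blinded stools spanning negative to high. Disagreement only on the stools points to the bench, and if it persists, centralize extraction and sequencing.

Label the output as genetic potential for research use, since guiding patient care would require formal clinical validation.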